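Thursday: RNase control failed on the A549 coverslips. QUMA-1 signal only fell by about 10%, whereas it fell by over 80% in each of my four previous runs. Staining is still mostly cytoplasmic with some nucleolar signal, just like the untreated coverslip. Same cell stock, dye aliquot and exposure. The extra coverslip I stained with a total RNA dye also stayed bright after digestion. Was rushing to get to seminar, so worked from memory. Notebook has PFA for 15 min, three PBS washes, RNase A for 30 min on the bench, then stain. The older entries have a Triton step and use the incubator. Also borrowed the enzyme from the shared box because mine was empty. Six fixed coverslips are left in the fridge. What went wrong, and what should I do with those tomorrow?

Most likely I left out the Triton, so the RNase couldn't get in. PFA alone leaves membranes largely closed to a protein, while small dyes still enter. The total RNA dye staying bright says the RNA survived, so this is a failed digestion and gives me no reason to doubt QUMA-1 or the previous four runs. Digesting on the bench would have slowed things further, but probably doesn't explain so small a drop. The borrowed enzyme comes third: RNase A is hard to kill, though that tube could be more dilute than mine.

Tomorrow I'll get a fresh or known good aliquot and check both stock concentrations. I'll follow the older entries, with the notebook open. If they omit amounts, I'll use 0.2% Triton for 10 minutes, three PBS washes, then 100 µg/ml RNase A for an hour at 37 °C in a humid chamber.

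Four coverslips get QUMA-1: Triton with buffer only, Triton with good enzyme, Triton with borrowed enzyme, and borrowed enzyme without Triton. The last two get the total RNA dye, both after Triton, one with good enzyme and one with buffer only. All are incubated at 37 °C and imaged at the usual exposure, with the RNase coverslips in a separate dish to prevent carryover.

If both enzymes remove about 80% after Triton and the unpermeabilised coverslip stays bright, it was the Triton. If that one also goes dark, temperature or digestion time is the likelier culprit. If only the good enzyme works, I'll stop using the shared tube. If neither works and total RNA stays bright, I'll make fresh Triton and repeat on newly fixed cells. Should the buffer controls be dim, the stored coverslips have probably lost RNA, which also means fixing new ones.

I'll mark Thursday's run as a failed control, reorder my RNase and tape a checklist above the bench.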